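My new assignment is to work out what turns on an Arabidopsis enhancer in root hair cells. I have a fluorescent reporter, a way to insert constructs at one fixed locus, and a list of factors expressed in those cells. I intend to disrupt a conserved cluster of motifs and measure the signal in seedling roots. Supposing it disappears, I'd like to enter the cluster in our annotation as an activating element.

I'd be skipping a possibility: the cluster might restrain a repressor. That's established in Drosophila even-skipped stripe 2+7 reporters, where stripe 2, lost on mutating predicted Caudal sites, returns once Hunchback sites are mutated too. For roots, it's only a hypothesis.

So I'll select sites for a known repressor present in root hairs and compare four constructs at my locus: intact, cluster disrupted, repressor sites disrupted, and both. If disrupting the repressor sites recovers the lost signal but adds none by itself, I'll infer counter-repression. I'm cloning the double before annotating any role.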